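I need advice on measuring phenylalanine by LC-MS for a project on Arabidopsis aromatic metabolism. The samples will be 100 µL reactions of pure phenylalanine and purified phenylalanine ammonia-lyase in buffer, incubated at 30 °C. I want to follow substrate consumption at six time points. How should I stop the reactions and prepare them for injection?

Whenever a workup precedes a measurement, I ask whether it could change what is in the tube. Reactive conditions can create forms that were never there, much as heating with base during a sulfamide synthesis scrambles stereochemistry, probably by removing and replacing protons.

That requires a susceptible starting compound. With phenylalanine in leaves, the compound is arogenate, which converts during unbuffered extraction and again in the spectrometer, raising the reading. Your reactions contain no arogenate, and the lyase makes only cinnamate and ammonia, so that source of extra phenylalanine is absent.

Use an ordinary quench. Add three volumes of cold methanol containing labelled phenylalanine as an internal standard, spin out the protein, and dilute the supernatant into your calibration range. Run your usual amino acid method against standards prepared in the same buffer.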